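A short partial match beside a recognition motif can delay Cas12a, an enzyme used to detect specific DNA. Background DNA contains many such decoys, and the enzyme probably lingers on them. Detection slows although the decoys report nothing themselves.

A rapid test strip can suffer likewise if one antibody serves for both labelling and capture. Extra labelled antibody probably occupies the target's binding sites before capture can occur, weakening the line. In each case, a necessary partner is present but engaged elsewhere.

**Worked case**

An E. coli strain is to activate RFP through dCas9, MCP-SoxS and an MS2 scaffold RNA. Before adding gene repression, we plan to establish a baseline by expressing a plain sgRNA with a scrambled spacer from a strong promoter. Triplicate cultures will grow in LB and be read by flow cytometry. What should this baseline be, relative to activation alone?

The scrambled guide regulates nothing, but it engages dCas9 as decoys engage Cas12a, and can exclude the activator as one antibody excludes the other. RFP may fall substantially, making the activator seem feeble.

A simple model gives the fraction of dCas9 carrying the activator as Ka·A/(1 + Ka·A + Kr·R), where A and R are the free activating and repressing guide concentrations, and Ka and Kr their affinities. For illustration, if Ka·A is 4, raising Kr·R from 0 to 15 cuts that fraction from 80% to 20%.

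Plain sgRNA appears to have the higher affinity, although this is inferred and reports of interference are mixed. Build the activator, the control and the eventual repressor on the same MS2 scaffold. That scaffold still represses downstream of a promoter, despite recruiting SoxS. Provide enough MCP-SoxS for both guides, and replace the strong promoter with a moderate one, because matched guides can still saturate dCas9. Then check that RFP is the same with and without the scrambled guide.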